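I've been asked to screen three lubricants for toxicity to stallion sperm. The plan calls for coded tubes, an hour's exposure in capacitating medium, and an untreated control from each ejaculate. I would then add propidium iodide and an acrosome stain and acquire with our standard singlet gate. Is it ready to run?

I'd be describing the whole tube from only its unattached cells. If whatever governs recovery also tracks the property I'm measuring, the recovered portion will misrepresent the rest. That catches people who skim cultured mouse fat cells after a spin: the cells they want can be in the discarded pellet, probably not yet fatty enough to float.

So who misses my gate? In capacitating medium it's the motile sperm, which agglutinate head to head. My controls would read some 20–30 points too low for membrane integrity, and too high for total acrosome reaction. Worse, a lubricant that immobilized sperm would free live cells from the clumps and might look protective.

I'll revise the plan. Every tube gets fixable viability dye for 30 minutes, then 2% paraformaldehyde, since dispersing unfixed cells would damage them. After washing come ten minutes in 1% Triton X-100, another wash, and FITC-PSA acrosome staining in Accumax. I'll measure total motility on separate aliquots, and look for leftover clumps if the intact percentage falls much more than four points below it.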